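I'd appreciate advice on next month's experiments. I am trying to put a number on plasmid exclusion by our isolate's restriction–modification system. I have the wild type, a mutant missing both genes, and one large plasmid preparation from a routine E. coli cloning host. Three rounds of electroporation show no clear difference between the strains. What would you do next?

Most people would add replicates, but those cannot reveal whether losing the methyltransferase awakened a methylation-dependent nuclease that replaced the deleted barrier.

Build a mutant lacking only endonuclease activity. Its efficiency divided by the wild type's, with unprotected plasmid, is your number.

Then challenge the double mutant with plasmid recovered from itself, the wild type and E. coli. Repeat with cells grown expressing the methyltransferase or carrying empty vector. If methylated preparations perform poorly and the methyltransferase selectively rescues them, your apparent null probably conceals a second barrier.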